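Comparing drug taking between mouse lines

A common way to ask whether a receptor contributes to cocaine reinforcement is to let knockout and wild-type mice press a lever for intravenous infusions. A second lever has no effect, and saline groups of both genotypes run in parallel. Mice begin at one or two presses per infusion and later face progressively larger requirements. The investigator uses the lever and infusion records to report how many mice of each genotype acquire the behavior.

Discarding every mouse without an early lever preference can make a slowly discriminating genotype look unreinforced, because cheap infusions can be earned by indiscriminate pressing. Advance all mice with patent catheters whose three-session mean intake exceeds the upper 95% confidence limit of their genotype's concurrent saline mean. Those that first reach two active presses per inactive press during escalation, over a window fixed beforehand, count as late acquirers even if their intake falls. Those that never do are non-acquirers. Evidence for this practice is limited, so present acquisition and demand with and without the late group.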